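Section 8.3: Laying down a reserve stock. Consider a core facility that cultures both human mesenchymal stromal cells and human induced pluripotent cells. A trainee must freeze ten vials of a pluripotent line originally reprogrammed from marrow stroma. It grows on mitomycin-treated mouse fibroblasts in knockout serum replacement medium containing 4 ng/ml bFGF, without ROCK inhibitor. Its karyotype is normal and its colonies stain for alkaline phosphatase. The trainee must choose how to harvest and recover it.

The conventional method is to freeze collagenase clumps, although many fail to regrow. That loss warrants a different harvest when cells are kept on human mesenchymal feeders without added bFGF, where Accutase single cells can produce more colonies and supplying bFGF impairs recovery. What matters is the feeder layer, and this line, despite its marrow origin, sits on mouse fibroblasts. The trainee should therefore follow convention: lift the colonies with collagenase, freeze the fragments intact in DMSO medium and thaw onto fresh mouse feeders, retaining the bFGF needed to keep them undifferentiated.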